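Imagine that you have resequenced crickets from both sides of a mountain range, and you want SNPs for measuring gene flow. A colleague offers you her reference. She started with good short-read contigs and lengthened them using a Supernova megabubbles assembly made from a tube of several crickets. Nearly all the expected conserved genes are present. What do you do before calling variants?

Rebuild that reference with one pseudo-haplotype from one cricket as the guide. Megabubbles contain both haplotypes, and scaffolding can import both, however clean her contigs were. Those conserved BUSCO genes are present, yes, but expect many or most to appear twice. Your reads then split between copies, and you lose SNPs. So export with pseudohap2 and keep one file. Even that may hide spare alleles. Are BUSCOs duplicated? Are there stretches at half depth? Is it longer than the k-mer estimate? If those signs point to haplotigs, purge and check again before scaffolding.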